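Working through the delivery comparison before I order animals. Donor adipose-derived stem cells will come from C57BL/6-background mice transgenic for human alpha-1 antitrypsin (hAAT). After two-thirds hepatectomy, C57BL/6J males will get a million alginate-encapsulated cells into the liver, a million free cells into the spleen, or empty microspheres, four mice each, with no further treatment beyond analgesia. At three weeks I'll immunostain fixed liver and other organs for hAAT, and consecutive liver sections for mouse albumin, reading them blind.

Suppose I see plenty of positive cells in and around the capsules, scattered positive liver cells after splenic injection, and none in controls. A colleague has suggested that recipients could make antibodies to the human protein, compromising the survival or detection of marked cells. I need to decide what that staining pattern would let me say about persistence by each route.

Antibodies to hAAT could appear within roughly one to two weeks, early enough to matter. However, hAAT is secreted, so they would mainly clear soluble protein and have little surface target for killing. They could undermine a serum assay, but cannot readily reach the intracellular protein detected in fixed sections. T cells could remove some unprotected donor cells, yet both rejection and masking would reduce staining and cannot explain away the positives.

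Uptake of secreted hAAT by host cells is another possibility. A million donor cells might release, very roughly, micrograms daily at most, diluted into millilitres of fluid and cleared within a day or two. This could faintly label nearby macrophages, but is unlikely to produce discrete, strongly stained cells. Protein from the original inoculum would be long gone by three weeks.

The pattern would therefore support persistence of marked donor cells for three weeks by both routes, and possible antibodies do not overturn that. It would not rank the routes quantitatively. A million cells dispersed among roughly a hundred million liver cells would look scattered even with excellent survival, whereas capsules concentrate them locally. Comparing total survival would require whole-organ sampling or transgene qPCR.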